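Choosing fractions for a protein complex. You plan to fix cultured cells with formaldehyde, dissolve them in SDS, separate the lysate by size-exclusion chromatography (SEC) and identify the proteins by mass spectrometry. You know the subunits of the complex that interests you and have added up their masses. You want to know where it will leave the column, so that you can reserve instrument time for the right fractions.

The summed mass is a guide only if your complex survives fixation and SDS. In U2OS cells fixed with 6% formaldehyde for 30 minutes, exocyst, prefoldin and mitochondrial MICOS stay together, but 28S mitoribosomal proteins and most Complex I proteins elute late, as monomers. Sparse crosslinking is the likely reason, though it is unproven. Other cells, isolated mitochondria and other fixation conditions each need checking.

1. Begin with 6% formaldehyde for 30 minutes at room temperature, and lyse in 4% SDS. Outside U2OS cells, titrate by immunoblot until tubulin is mostly larger than dimers and GAPDH is mostly no larger than tetramers. Both markers can pass while your target falls apart.

2. Test your own complex, which is the step that matters most. Immunoblot fixed and unfixed lysates for one of its subunits, without reversing the crosslinks. Look for a shift to high mass in the fixed lane. A neighbor from the same compartment is no substitute.

3. Look for losses, since heavily crosslinked material could be removed during clarification. Take aliquots before and after spinning and filtering, heat them at 95 °C for 30 minutes to reverse the crosslinks, and compare the target's signal.

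4. If the target shifts and is recovered, run SEC in 0.2% SDS and collect around the assembled size. Allow for broad or multiple peaks with chaperones and complexes bound to DNA or RNA.

5. For the 28S subunit, use native extraction and SEC, which resolves it well. Start there for other soluble targets that fail to shift. Complex I needs a mild detergent, as detergent-free extraction misses most transmembrane proteins.

6. If there is no shift and native separation is unsuitable, first try another formaldehyde concentration or an NHS-ester/diazirine crosslinker. Neither is a proven remedy, so repeat step 2.

Do not read a late peak as evidence that the protein was unassembled in the cell. Book the instrument once you have a preparation that keeps your complex whole.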